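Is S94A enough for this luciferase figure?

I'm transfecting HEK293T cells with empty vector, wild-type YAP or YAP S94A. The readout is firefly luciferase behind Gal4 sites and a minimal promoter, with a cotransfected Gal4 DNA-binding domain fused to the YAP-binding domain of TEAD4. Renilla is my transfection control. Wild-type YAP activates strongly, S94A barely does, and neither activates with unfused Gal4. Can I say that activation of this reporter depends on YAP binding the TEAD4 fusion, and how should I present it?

Yes, that is a sound reading, and the standard comparison is all you need.

S94A causes trouble when a readout could be driven by several YAP partners. It weakens association with serum response factor as well as TEAD, so a lost endogenous response, such as IL6 induction or mammosphere formation, cannot be assigned to TEAD from the mutant alone. For those questions you would deplete TEAD in cells expressing wild-type YAP.

Your construct already specifies the partner. YAP is brought to the Gal4 sites by the TEAD4 fragment, and your unfused control shows that it cannot activate without that fragment. Another transcription factor is therefore not providing the route to this promoter.

I would prepare the figure this way.

1. Subtract the background of untransfected wells from both luciferase channels, and make sure the readings lie within the instrument's linear range.
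2. Divide firefly by Renilla for each well. Look at raw Renilla too, since a consistent change with YAP would distort the normalization.
3. Average the technical replicates within each transfection. Divide each condition by the empty-vector value for the same Gal4 construct on the same day to get fold activation.
4. Repeat on separate days with total DNA held constant. Plot every independent transfection, and compare wild type with S94A using log-transformed values paired by day.
5. Show the unfused Gal4 conditions alongside the fusion, so readers can see that activation needs the TEAD4 fragment.
6. Include a blot showing comparable amounts of the two YAP proteins, because a poorly expressed mutant would also give little light.

Provided expression is comparable, your legend can say that YAP activates the Gal4–TEAD4 reporter and that this requires an intact TEAD-binding surface. Keep the statement about this reporter, and go ahead without adding a knockdown.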